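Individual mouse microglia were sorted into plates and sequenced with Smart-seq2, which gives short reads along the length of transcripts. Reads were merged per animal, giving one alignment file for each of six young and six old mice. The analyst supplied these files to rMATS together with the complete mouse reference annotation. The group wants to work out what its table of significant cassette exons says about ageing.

Begin with how a row of that table arises. The annotation lists paths A–E–B and A–B, so rMATS makes a cassette template for exon E. Let u, v and s be the read counts on junctions A–E, E–B and A–B. Ignoring finer length corrections, the inclusion level is

PSI = [(u + v)/2] / [(u + v)/2 + s].

Now suppose microglia never make A–E–B, but do make a transcript that ends in E. Then v is zero while u is positive. If that transcript rises with age relative to A–B, PSI rises too. With enough reads and consistent animals, P becomes tiny although the inclusion path does not exist. This borrowing is a likely, though untested, account of such false calls. Merging single cells does nothing to prevent it.

Extra templates can also capture real changes. Unexpressed isoforms can therefore lengthen the list with both kinds of event, and neither tightening P nor deleting every addition separates them. The procedure follows from this.

1. To isolate the effect of templates, keep the alignments fixed and rerun with isoforms supported at either age. Prune gently, or real events will disappear.
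2. Since the same event may be labelled differently, match by coordinates, permit swapped paths, and flag calls specific to the complete annotation.
3. Since the sum u + v hides a zero, verify each path by itself. This is the decisive step. Seek a transcript containing the whole path in microglial long reads or independent microglial evidence. Otherwise, require split reads for u, v and s individually, pooling ages to retain true switches.
4. For each annotation, calculate unsupported significant calls divided by all significant calls, and repeat at several minimum read counts.

This reasoning does not fix the size of the problem or validate the filter, so confirm central events by RT-PCR.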